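A pharmacologist would naturally assume that a decayed nitric oxide donor makes a perfect negative control. Yet S-nitrosocysteine aged in light and air can nearly abolish receptor responses in brain sections, probably through unidentified breakdown products. Losing its known activity does not make a reagent inert, and only untreated samples reveal what it still does.

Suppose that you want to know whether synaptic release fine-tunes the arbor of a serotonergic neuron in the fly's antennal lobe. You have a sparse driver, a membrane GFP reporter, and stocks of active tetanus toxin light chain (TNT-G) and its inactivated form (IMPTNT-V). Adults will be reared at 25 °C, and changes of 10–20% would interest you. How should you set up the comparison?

The tempting reference is again a disabled copy of the treatment. Any effect that the two have in common cancels when they are compared. TNT-G corresponds to fresh donor and IMPTNT-V to the aged stock, although the suspected culprit here is leftover toxin activity. That would pull the control toward the toxin phenotype, and you could wrongly decide that release is irrelevant.

IMPTNT-V can slightly change branching by itself, so it should not be your only baseline for a subtle effect. The evidence covers one cell type and leaves the cause unsettled, so measure the shift in yours.

1. Cross reporter-only, IMPTNT-V and TNT-G flies with the same driver, reporter and background.
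2. Count dendritic and terminal branch points separately.
3. Report each toxin line minus reporter-only, and TNT-G minus IMPTNT-V, with confidence intervals.
4. If IMPTNT-V falls between the others, state that the difference between toxin lines may understate the effect.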